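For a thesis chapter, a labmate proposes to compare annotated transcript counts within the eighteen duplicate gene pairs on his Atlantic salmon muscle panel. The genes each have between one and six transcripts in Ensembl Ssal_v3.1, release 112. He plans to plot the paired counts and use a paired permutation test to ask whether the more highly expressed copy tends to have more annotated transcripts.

He should run the comparison as planned, using the counts as listed. This annotation does have a ceiling of ten transcripts per gene, and a gene at that value has to be read as having ten or more. That would affect an average or a paired difference involving such a gene. His highest count is six, so the ceiling cannot have cut off any count on the panel.

For each pair, he should subtract the transcript count of the less expressed copy from that of the more expressed copy, and average the differences. Randomly flipping their signs many times gives the null distribution against which to judge that average. A plot joining the two members of each pair will show how consistent the direction is.

The chapter should go on calling these annotated transcripts, since a listing does not establish everything a gene produces. There is no need for an open-ended top bin or a second run with genes removed. The plan is approved with all eighteen pairs included.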